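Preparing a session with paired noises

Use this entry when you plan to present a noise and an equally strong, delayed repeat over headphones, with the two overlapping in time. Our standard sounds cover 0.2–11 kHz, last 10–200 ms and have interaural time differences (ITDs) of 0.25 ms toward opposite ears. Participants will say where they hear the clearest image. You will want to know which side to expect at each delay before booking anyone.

1. Compare the ears at every frequency f, since a single band can point away from the side people hear. For delay D and ITD magnitude T, the lead-side gain is 2|cos(πf(D+T))| and the opposite gain is 2|cos(πf(D−T))|.
2. Look for agreement across frequency. Levels favor the lag throughout when D equals T, the likely cause of lag reports there. Longer delays make them alternate.
3. Split each ear's mixture into 64 gammatone bands over 0.2–1.5 kHz, and take Hilbert envelopes and phases. Interaural phase difference divided by 2πf gives a running ITD.
4. Convert each envelope's slope to a z-score using its mean and standard deviation during the overlap. Weight each ITD by the product of both ears' 1/(1+exp(−z)). This step is essential because unweighted values cluster around zero and hide the pull toward the lead.
5. Average the overlap's weighted histograms across bands and 100 tokens to smooth random variation. Their shift and skew indicate direction only.
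6. Enter the lag as the expected response at 0.25 ms, and the lead as the majority response at roughly 0.5–8 ms.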